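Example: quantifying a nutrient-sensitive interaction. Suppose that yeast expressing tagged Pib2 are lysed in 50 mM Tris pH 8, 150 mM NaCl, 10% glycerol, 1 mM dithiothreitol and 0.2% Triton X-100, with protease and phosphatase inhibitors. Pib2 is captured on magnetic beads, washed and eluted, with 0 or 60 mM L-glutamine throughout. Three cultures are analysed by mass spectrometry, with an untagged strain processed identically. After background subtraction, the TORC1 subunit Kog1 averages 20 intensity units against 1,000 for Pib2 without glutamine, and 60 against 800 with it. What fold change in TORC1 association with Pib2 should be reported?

I need Kog1 per unit of captured Pib2, because bait recovery differs. That is 20/1,000, or 0.020, without glutamine and 60/800, or 0.075, with it.

Could 60 mM glutamine simply make proteins stick to the beads? It is mostly a neutral zwitterion, adding little ionic strength, and general solubility effects usually need several hundred millimolar. Extra bead binding would also appear in the identically treated untagged sample and be subtracted, so I doubt it could nearly quadruple the ratio.

Glutamine's amino group does release some protons at pH 8, but I estimate a shift of only roughly 0.1 unit in 50 mM Tris, which is unlikely to matter. Triton disrupts the vacuolar membrane on which both partners sit and may lower absolute recovery, but it is equal in both arms. The salt, glycerol, dithiothreitol and inhibitors are also matched and should not appreciably react with glutamine, which remains present through the washes.

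I would report 0.075/0.020, a 3.75-fold increase in Kog1 recovered per unit of Pib2 with glutamine, as the measure of TORC1 association in lysate, taking the uncertainty from the three cultures' individual ratios.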